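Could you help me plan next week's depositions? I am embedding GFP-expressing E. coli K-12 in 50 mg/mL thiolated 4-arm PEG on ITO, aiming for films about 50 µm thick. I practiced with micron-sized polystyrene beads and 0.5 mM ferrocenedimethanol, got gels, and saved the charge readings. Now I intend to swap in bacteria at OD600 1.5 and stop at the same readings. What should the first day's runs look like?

Move to 5 mM mediator for your first bacterial runs. This matters more than any timing adjustment, because a concentration that sets gel around beads can give almost none around E. coli.

The likely reason is that bacteria compete with thiols for oxidized ferrocenedimethanol. Whatever they reduce goes back to the electrode and adds to your charge reading without adding crosslinks. Under about 2 mM there seems to be too little surplus for extra time to help, even in a suspension as light as yours.

1. Prepare the polymer with about 0.1% of the PEG carrying a red fluorophore. GFP alone will not show where the gel ends.
2. Choose one pause between filling the chamber and applying voltage, and keep to it. Otherwise, sedimentation can change cell capture severalfold in equally thick films.
3. Run 5 mM at +0.8 V for 60 s, which should give around 60 µm.
4. To locate your minimum, try 0.5, 1, 2, 3.5 and 5 mM at several durations from 10 to 120 s, always with bacteria.
5. Take confocal stacks after rinsing. For each concentration separately, chart thickness and retained cells against Q = ∫I dt.
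6. Examine pairs with equal Q and calculate their mean current densities as Q/(area × time). If more charge brings no more gel, increase the mediator, as a higher potential is unlikely to rescue it. Run your beads alongside to check that cells make the difference.
7. Stay well above the minimum and shorten the run to reach your target. Thickness follows roughly the square root of time, so try about 40 s at 5 mM. Films seldom exceed 100 µm.

Treat 2 mM as approximate. It reflects one formulation and depositions lasting at most two minutes, and the competition has not been observed directly. Repeat the calibration if you change organism, mediator or electrode.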